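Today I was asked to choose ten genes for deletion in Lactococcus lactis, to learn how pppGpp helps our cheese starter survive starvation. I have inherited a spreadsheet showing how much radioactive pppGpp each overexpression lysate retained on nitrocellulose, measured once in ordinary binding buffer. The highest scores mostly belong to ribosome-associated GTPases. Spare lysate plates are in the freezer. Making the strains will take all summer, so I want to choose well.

I cannot choose from this ranking yet. Those GTPases widen the spread, and host GTP-binding proteins add background, possibly burying a selective binder. Retesting only the leaders would never find it. I will rerun every well with 100 µM unlabeled GTP, score each plate and condition separately, and shortlist anything with Z above 2.5 in either pass, since dual binders may matter too. Evidence that this adds targets is slim, so I will first check that GTP lowers background and spares a known selective binder. Deletions can wait for confirmation with purified proteins.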